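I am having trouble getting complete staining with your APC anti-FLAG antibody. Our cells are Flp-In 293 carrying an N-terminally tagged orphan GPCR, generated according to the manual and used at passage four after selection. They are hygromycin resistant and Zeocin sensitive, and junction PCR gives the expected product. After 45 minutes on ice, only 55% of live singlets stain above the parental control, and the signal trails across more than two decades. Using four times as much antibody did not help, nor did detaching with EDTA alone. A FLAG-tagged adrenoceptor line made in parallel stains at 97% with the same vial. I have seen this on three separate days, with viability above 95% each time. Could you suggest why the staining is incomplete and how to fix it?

The likeliest cause is real variation in surface expression between cells. Your adrenoceptor control and titration show that the antibody and protocol are working. The selection and PCR results support correct integration, but that does not guarantee uniform expression. Some receptors give one tight peak in a Flp-In pool, while others range from undetectable to very high.

The reason is hard to predict. Low surface levels may reflect retention in the ER or constitutive internalisation. The next candidates are partial silencing or a mixed population, which junction PCR would not exclude, followed by cleavage of the tagged N-terminus.

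To distinguish these, compare intact cells with fixed, permeabilised cells (4% formaldehyde for 10 minutes, then 0.1% saponin throughout), including both control lines.

If nearly all cells become positive, the problem is trafficking. Try 24 hours at 30°C to help folding. A cleavable haemagglutinin signal peptide before FLAG may raise surface expression, though the spread and some negative cells can remain. Antibody accumulating in vesicles after 30 minutes with live cells at 37°C would instead suggest internalisation, and labelling this way may improve detection.

If a negative population remains, try 2 to 5 mM sodium butyrate overnight, as recovery suggests silencing.

In either case, if you need more uniform cells, sort the brightest tenth or pick clones, maintaining hygromycin, and restain after expansion. Should expression drift, inducible Flp-In T-REx cells avoid selection against the receptor.

It is also worth checking the construct today, because a FLAG tag placed before a native signal peptide or cleavage site can be lost and needs moving downstream.

Finally, if the whole histogram has shifted, 55% understates the expressing fraction. Compare median fluorescence with the parentals, as the line may already be usable.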